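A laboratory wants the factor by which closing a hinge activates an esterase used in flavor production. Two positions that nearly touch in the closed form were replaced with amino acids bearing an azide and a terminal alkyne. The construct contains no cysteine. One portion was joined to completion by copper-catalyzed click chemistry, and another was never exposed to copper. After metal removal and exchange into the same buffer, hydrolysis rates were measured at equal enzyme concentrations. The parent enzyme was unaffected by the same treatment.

A hasty ratio would understate activation if some of the control were already locked, so consider how the rates arise. Let free enzyme have activity u and locked enzyme have activity L. If a fraction f of the control is equally well locked and activities add, its rate is (1 − f)u + fL. The measured activation is then

R = L / [(1 − f)u + fL].

The term f matters when a lock is built from cysteines about 4 Å apart. They can oxidize to a disulfide without any crosslinker, and routine 10 mM DTT may fail to open it. Finding u then requires a reductant titration against a chemically linked reference.

This esterase has no cysteines and therefore cannot make a disulfide. Its azide and terminal alkyne ordinarily react negligibly without catalyst. Setting f to zero gives R = L/u, which is exactly the quantity requested.

Subtract the enzyme-free hydrolysis rate from both measurements, divide the clicked rate by the untreated rate, and report the ratio with its replicate uncertainty. No reductant series is needed.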